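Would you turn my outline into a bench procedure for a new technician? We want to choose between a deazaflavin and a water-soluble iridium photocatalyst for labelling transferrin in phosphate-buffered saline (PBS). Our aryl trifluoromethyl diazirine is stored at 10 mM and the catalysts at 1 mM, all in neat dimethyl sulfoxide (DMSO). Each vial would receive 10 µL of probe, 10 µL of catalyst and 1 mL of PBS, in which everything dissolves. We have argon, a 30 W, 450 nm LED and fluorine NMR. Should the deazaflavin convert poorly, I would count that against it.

That would be the right reading. DMSO distorts this kind of comparison when it makes up half the screening solvent and the intended reaction is aqueous. For one deazaflavin, diazirine conversion that takes about five minutes in PBS is still slightly unfinished at fifteen in 1:1 DMSO/water. Your two additions total 20 µL in just over a millilitre, or about 2%, a level at which that same catalyst gives complete conversion. You are already testing in the medium you will use, so give the technician these steps.

1. For each catalyst, label vials for 1, 2, 5 and 15 minutes of light, plus one to stay dark.
2. Put 1 mL of PBS at pH 7.4 in each. Add 10 µL of 10 mM diazirine and 10 µL of the appropriate 1 mM catalyst.
3. Seal the vials and sparge with argon for 10 minutes.
4. Illuminate each for its allotted time at a fixed distance from the LED, keeping the dark vial wrapped in foil.
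5. Add the same amount of a fluorinated internal standard to every sample and record the spectra with identical settings.
6. Divide the diazirine integral by the standard's integral to obtain R. Percentage conversion is 100 × (1 − R for the lit vial / R for the dark vial).
7. Compare the catalysts at a time when conversion is still incomplete. If both have finished by one minute, use shorter exposures.
8. Label transferrin with each catalyst that converts well. This is the usual last stage, since consuming the probe and attaching it to protein are different outcomes.

If the deazaflavin leaves most of the diazirine untouched while the iridium complex consumes it, accept the result and proceed with iridium. If both convert well, choose the one that labels transferrin more strongly.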